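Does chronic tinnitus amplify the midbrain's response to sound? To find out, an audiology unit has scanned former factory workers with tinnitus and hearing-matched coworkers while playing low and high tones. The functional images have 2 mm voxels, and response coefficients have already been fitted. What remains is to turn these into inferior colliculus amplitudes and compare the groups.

A template colliculus contains roughly 30 voxels, so its top tenth is three. A wider manual border could replace all three, and could do so more often in patients. An apparent increase can therefore depend on the border. Reselecting voxels for each tone changes membership too.

It follows that these choices need separate tests. Use template and blinded manual borders, each with per-tone and fixed F-selected voxels. Holding selection constant, compare D = manual amplitude − template amplitude between groups. Borders seem more influential, though evidence is slim. Assert amplification only when both yield similar increases.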